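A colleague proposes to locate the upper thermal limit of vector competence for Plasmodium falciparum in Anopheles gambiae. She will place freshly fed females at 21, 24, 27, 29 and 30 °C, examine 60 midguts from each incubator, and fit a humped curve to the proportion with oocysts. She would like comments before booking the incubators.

Two incubators sit above 28 °C, and they will largely set her upper limit. There, in at least one laboratory pairing of these species, oocysts stop predicting salivary gland sporozoites. Nearly every surviving carrier develops them at moderate temperatures, but only about one in seven at a sustained 30 °C. Her curve could therefore stay far too high. She should add daily gland dissections at 29 and 30 °C until prevalence plateaus, estimate conversion as that plateau divided by oocyst prevalence, and fit competence as oocyst prevalence times conversion.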